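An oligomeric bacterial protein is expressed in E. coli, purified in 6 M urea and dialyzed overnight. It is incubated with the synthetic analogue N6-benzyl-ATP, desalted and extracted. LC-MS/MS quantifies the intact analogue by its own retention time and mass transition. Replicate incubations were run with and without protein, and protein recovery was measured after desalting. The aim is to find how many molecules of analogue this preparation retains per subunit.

The calculation follows from listing every route by which the measured compound can reach the extract. Let B be the moles retained by the protein from the incubation, C the moles of free compound that slip through the column, and H the moles the protein carried beforehand. The complete sample contains S = B + C + H, while the protein-free sample contains K = C. Therefore S − K = B + H.

The term H matters when the compound is something the expression host makes. Cellular ATP and ADP can stay with a protein despite urea and dialysis, so measuring their uptake requires a separate extract of protein given no nucleotide. Here the compound is N6-benzyl-ATP. E. coli does not make it, and its mass and retention time distinguish it from the natural nucleotides. Thus H = 0 and B = S − K, so the ordinary blank is sufficient.

1. Convert the analogue's peak areas to moles using its calibration curve, allowing for dilution and the fraction of extract injected.
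2. Average the protein-free replicates to obtain K. They represent C provided that they received the same analogue concentration and the same desalting treatment.
3. Divide each sample's recovered protein mass by the molar mass of one subunit to obtain P, the moles of monomer. Using the starting mass would make protein lost on the column look like poorer binding.
4. Calculate occupancy = (S − K)/P for each replicate.
5. Report the mean with an uncertainty that includes variation in the blank, and conclude that analogue is retained only if the result exceeds that uncertainty.

This figure describes the preparation as supplied. It is a lower bound on occupancy during the incubation, because some analogue may dissociate on the column. A complex that comes apart rapidly would need an equilibrium binding measurement.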